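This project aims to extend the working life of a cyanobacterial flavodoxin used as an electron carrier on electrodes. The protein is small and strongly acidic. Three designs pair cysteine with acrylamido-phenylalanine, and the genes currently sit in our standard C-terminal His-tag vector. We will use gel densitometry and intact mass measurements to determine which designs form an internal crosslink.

Designs will be scored on untagged protein, because the His-tag and nickel route can generate oligomers that disguise good sites. We will place TAA before the tag, isolate full-length flavodoxin by anion exchange, and allow overnight closure near pH 8.5. We will then quantify gel bands against the parent and detect open cysteine by its 57 Da gain with iodoacetamide. No site will be rejected on tagged material. Since this precaution derives from sparse myoglobin evidence, one design will also be prepared on nickel to check its relevance here.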